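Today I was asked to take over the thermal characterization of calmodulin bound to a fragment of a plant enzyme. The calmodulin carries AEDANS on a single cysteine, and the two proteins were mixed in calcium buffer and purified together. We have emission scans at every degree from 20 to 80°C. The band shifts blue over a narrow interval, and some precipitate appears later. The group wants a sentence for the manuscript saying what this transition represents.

Before interpreting anything, I must record the labelled calmodulin by itself and compare it with the unheated complex at the same calcium concentration. That difference tells me what separation looks like. I could easily write that the dye becomes buried in denatured protein, but a liberated subunit can hold its dye in a less polar setting than the complex does. Myosin light chains can behave that way, although the evidence is too narrow to predict calmodulin. A bluer free form makes release a candidate, whereas an identical or redder one means release alone cannot account for our step.

Next I will reduce the scans, excited at 365 nm, to L = I450/I535. After scaling L between zero and one, I will fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where T0.5 is the midpoint and d is the width. Calmodulin alone gets the same ramp, since a step there could be its own conformational change. I also want labels close to and distant from the binding surface, because matching transitions would argue against one contact loosening.

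The precipitate needs separate attention. I will try an equal mass of αB-crystallin, confirm that it delays aggregation here, and see whether the dye midpoint holds still. From a run without chaperone, I will take aliquots, cool them and centrifuge at 140,000 g for 20 minutes. Gels showing calmodulin in the supernatant after its partner has pelleted would support release. Trapping could make the amount look low, and the timing will depend on aggregation.

Finally, I will use calorimetry and, if the fragment contains tryptophan, I320/I365 to see what melts nearby. All ramps will run at 1°C/min, and the tryptophan-containing chaperone stays out of the intrinsic fluorescence samples.

If everything lines up, my sentence will say that calmodulin probably dissociates as its partner unfolds, leaving their order open.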